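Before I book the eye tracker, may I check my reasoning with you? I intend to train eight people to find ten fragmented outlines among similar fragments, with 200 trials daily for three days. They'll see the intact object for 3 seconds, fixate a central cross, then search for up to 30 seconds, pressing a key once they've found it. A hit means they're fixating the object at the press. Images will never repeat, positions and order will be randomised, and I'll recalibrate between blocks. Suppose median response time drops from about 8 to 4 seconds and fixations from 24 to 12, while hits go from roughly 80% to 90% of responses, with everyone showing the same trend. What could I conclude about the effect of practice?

Since participants choose when to stop, the first question is whether they could simply have become willing to respond on weaker evidence. That would shorten searches and reduce fixations, but a shift large enough to halve response time should also produce more presses with the eyes in the wrong place. Instead, errors fall from about 20% to 10% of responses. Because a hit requires fixating a randomly placed target, guessing cannot plausibly deliver that gain.

A related possibility is that accuracy rises because difficult trials increasingly time out and leave the denominator. Roughly one in nine former responses, all of them errors, would have to become timeouts. That is unlikely when the median is falling to 4 seconds against a 30-second limit, and reporting hits as a share of all trials would settle it.

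The remaining issue is the scope of the learning. New images and random positions exclude memory for particular displays, but the same ten outlines recur, so familiarity with those shapes and general skill at the task grow together. Either could contribute substantially, although both are real effects of practice.

The supposed results would therefore support the conclusion that practice made people better at finding these fragmented objects in new images: faster, more accurate and with half as many fixations. The rate stays at about three fixations per second, so the saving comes from needing fewer looks. Claiming that the improvement is specific to the trained shapes would take a final block with untrained outlines, but the practice conclusion stands as designed.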